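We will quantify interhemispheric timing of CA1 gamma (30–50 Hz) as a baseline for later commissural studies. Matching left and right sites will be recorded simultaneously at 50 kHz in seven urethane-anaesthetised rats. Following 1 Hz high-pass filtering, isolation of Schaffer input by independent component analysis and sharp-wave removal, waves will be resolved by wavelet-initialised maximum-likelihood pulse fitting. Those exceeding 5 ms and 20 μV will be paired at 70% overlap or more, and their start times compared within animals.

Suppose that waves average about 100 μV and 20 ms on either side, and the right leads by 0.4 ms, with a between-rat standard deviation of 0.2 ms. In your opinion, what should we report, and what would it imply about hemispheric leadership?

The lag is only 2% of a wave's duration, so bias in the fitted start times deserves a thought. To create a lead, however, fitting or thresholding would have to act differently on the two sides. Here the recordings are simultaneous, the processing is identical, and the waves match in duration and amplitude, averaging five times the voltage threshold. Shared onset bias cancels, and random error averages down over many pairs. The overlap rule is symmetric and admits offsets of several milliseconds, so it might trim the mean slightly but would not favour the right. Sampling every 0.02 ms is ample.

Report a mean right lead of 0.4 ms (SD 0.2 ms, seven rats), with a 95% confidence interval of about 0.2 to 0.6 ms, t(6) ≈ 5.3 and p ≈ 0.002. Include each rat's lag distribution and proportion of right-led pairs.

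This indicates near-synchronous Schaffer gamma with a small, consistent tendency for the right to lead under urethane. Either side may still lead individual cycles, and the average is a sound baseline for your commissural experiments.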